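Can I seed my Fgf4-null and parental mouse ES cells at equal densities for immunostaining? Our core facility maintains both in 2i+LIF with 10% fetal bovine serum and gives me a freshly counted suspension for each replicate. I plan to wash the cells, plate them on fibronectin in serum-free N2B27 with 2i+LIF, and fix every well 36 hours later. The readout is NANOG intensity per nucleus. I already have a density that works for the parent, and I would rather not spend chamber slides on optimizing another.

Yes, use the same density for both.

There is a growth problem to remember with this genotype. Fgf4-null cells can multiply far more slowly when maintained long term in serum-free 2i+LIF, although the medium already inhibits MEK. The cause is unknown, and the observation comes from one laboratory without reported growth curves. The precaution is to maintain them with 10% fetal bovine serum and remove it at least one day before an experiment.

Your cells come fresh from serum-containing stocks and are fixed after 36 hours. There is no long-term serum-free culture anywhere in your workflow, so you can go ahead as planned.

1. Collect both suspensions on the same day and check their viability. Their shared serum history makes them a well-matched pair.

2. Pellet and wash both in serum-free medium, since carried-over serum supplies signals that could affect your readout.

3. Resuspend them in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Recount, because washing loses some cells.

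4. Seed equal numbers of live cells on fibronectin at your established density. Adding extra mutant cells could create differences in crowding and colony size that you might mistake for an effect of genotype.

5. Fix all wells at 36 hours. By then the cells will have had more than a full day without serum.

6. Stain the lines together, image them with identical settings and compare nuclear intensities across independent replicates. The nuclear counts in those images also provide a routine check that densities were comparable.

You would need to revisit the medium only if you began carrying your own mutant stock serum-free for passage after passage.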